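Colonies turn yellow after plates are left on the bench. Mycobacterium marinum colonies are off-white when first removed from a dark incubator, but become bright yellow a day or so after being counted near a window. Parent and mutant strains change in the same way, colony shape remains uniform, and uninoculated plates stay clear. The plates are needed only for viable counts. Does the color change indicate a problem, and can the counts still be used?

Nothing is wrong, and you can use the counts. M. marinum is a photochromogen, meaning that it stays off-white in the dark and makes yellow carotenoid pigment after exposure to light. The color takes about a day to develop, just as you saw. Uniform colonies, the same change in parent and mutants, and clear uninoculated plates all fit this normal behavior, and pigment forming after colonies have grown does not alter their number.

There is no need to repeat anything. If you want plates to stay pale for photographs, take the pictures straight out of the incubator, since even a fairly short exposure can trigger pigmentation. Keep plates that are still growing out of direct sunlight, because heat and UV can hold back small colonies.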